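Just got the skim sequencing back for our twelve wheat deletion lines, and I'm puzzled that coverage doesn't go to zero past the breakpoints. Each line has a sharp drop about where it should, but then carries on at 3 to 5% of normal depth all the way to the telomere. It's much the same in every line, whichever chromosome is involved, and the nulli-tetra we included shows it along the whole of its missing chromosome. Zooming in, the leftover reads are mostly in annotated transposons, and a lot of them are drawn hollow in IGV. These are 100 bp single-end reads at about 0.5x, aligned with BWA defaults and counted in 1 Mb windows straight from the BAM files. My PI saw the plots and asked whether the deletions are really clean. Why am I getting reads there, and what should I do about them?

Those are almost certainly misplaced reads from repeats elsewhere in the genome. Wheat is about 85% repetitive, and when a 100 bp read fits several places equally well, BWA picks one at random and gives it a mapping quality of zero, which IGV draws hollow. Counting straight from the BAM includes all of them. Your nulli-tetra is the deciding control, since it shows the same background on a chromosome that is absent altogether.

Filter the existing alignments and recount, for example with samtools view -b -q 30 -F 2308 in.bam > filtered.bam, which removes low-confidence, unmapped, secondary and supplementary records. You will lose a fair share of reads everywhere, but 0.5x gives about 5,000 per megabase before filtering, so there are plenty to spare.

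Then scale each sample for library size and divide each window by the same window in euploid Chinese Spring, processed identically. If you didn't sequence a euploid, use the median of the lines in which that chromosome is intact. This corrects for uneven mappability. Mask windows with very few reads in the control, as their ratios will be noisy.

Retained regions should now sit near one and deleted regions close to zero. A trace will remain, because sequencing errors and gaps in the reference cause some reads to be placed confidently but wrongly, so use the nulli-tetra's missing chromosome as your baseline for absence. If isolated windows stay high in both the deletion lines and the corresponding nullisomic, mask those too. Only a continuous block well above baseline in a particular line would merit following up, with two or three chromosome-specific PCR markers.

You can tell your PI that nothing here suggests the deletions aren't clean, and no resequencing is needed. A plot of one deletion line beside the nulli-tetra, before and after filtering, should make the point.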